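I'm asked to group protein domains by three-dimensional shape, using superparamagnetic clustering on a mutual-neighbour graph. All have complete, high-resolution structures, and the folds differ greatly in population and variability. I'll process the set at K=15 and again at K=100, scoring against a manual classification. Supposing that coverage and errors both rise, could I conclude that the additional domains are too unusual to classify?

Poor coordinates would be the obvious objection, but these structures are complete and well resolved.

My difficulty is that two things change together: more items get in, and those already in get more connections. The second change can undo good groupings, probably by smearing their boundaries. I might therefore reject unusual domains for mistakes made among ordinary ones. With shape distances I can only suspect this.

With protein sequences, a much larger K can add errors chiefly among those clustered before, leaving newcomers mostly right. So the totals won't support my conclusion. I'll count errors separately for domains present in both runs, gained and lost. If the first group worsens, I'll work upward through K=2, 6, 20, 64 and 100, freezing clusters that melt undivided and carrying one central domain from each into the next round with the leftovers. That should add domains while sparing earlier assignments, which I'll verify against the manual classification.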